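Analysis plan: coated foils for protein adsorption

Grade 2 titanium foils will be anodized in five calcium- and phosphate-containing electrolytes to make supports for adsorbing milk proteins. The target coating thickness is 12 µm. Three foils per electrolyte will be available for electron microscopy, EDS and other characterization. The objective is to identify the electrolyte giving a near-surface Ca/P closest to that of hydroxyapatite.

The primary measure will be atomic Ca/P over the outermost 2 µm of polished cross-sections, from three line scans per foil at 12 kV. Face-on ratios can run several tenths higher, so selecting on their closeness to 1.67 risks eliminating a mostly hydroxyapatite coating. This occurs on grade 4 titanium anodized in orange-juice electrolytes, and we will check for it here by reporting both views. Face-on spectra and thin-film X-ray diffraction will therefore precede cutting. We will select the electrolyte ranking best in section among those with hydroxyapatite confirmed by diffraction.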